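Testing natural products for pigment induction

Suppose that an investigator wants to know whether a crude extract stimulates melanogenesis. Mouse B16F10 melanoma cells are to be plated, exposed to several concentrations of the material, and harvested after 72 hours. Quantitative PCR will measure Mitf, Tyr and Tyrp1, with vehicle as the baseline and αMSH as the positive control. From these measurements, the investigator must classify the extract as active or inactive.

Extract-only wells cannot justify a verdict of inactive. A melanogenic extract can leave all three transcripts unchanged while the positive control responds, yet raise them when low-dose αMSH or keratinocytes are present. Giving an otherwise inactive αMSH dose with the extract is called priming. The need for it is known from a single formulation, so each new extract is checked as follows.

Treat cells in phenol red-free DMEM with 10% FBS. Include a dose near the non-toxic limit, since low doses can leave cellular melanin unchanged even when primed. Prepare five groups: vehicle, 0.2 nM αMSH, top-dose extract, extract plus 0.2 nM αMSH, and 20 nM αMSH.

At 72 hours, subtract the β-actin Ct from each target Ct to obtain ΔCt. Subtract the comparator's ΔCt to obtain ΔΔCt, and calculate fold change as 2^(−ΔΔCt). The comparator for primed extract is priming alone. For the other groups, it is vehicle.

Judge the 20 nM control by Mitf and Tyr, as Tyrp1 may not rise, and repair the assay if it fails. Lower the priming dose if it acts alone. When the extract works by itself, omit priming. When only the combination works, continue with priming.

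If neither works, seed 1 × 10^6 HaCaT keratinocytes per well of a six-well plate, add 2 × 10^5 B16F10 cells after 24 hours, and treat 12 hours later without αMSH. Target and reference primers must not amplify human transcripts. Keep the top dose, which may be the only one to raise Mitf and Tyr.

Confirm with melanin at 3–5 days. Read medium at 405 nm and subtract extract blanks. Dissolve pellets in 1 N NaOH with 10% DMSO at 80°C for two hours, read likewise, and normalize to protein.

Report each hit with the condition that revealed it, using "active with priming" for those that needed αMSH.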